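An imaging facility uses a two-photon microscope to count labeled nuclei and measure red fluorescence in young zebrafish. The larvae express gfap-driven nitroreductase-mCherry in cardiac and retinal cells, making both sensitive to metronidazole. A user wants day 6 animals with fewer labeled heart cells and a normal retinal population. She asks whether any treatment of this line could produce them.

Start with what sets the signal. After background subtraction, fluorescence roughly tracks surviving cells, so an organ's fractional loss is L = 1 − treated mean / vehicle mean.

Survival depends on both enzyme expression and local drug concentration over time. Since both organs express the enzyme, the adjustable quantity is local exposure. A prolonged bath supplies both.

Now inject volume v at concentration C into a body of volume V. Complete mixing gives Cv/V, roughly C/100, which seems ineffective. However, that expression applies only after mixing. An organ just downstream of the needle can briefly encounter much more. Distant tissue receives dispersed drug, which may be insufficient however readily it enters.

The caudal vein drains to the heart, so inject there during days 3 to 5, with matched vehicle controls. Select the lowest exposure giving clear cardiac loss on day 6 while retinal L stays near zero.

This exposure difference is inferred and has not been measured. Verify the outcome with nuclear counts and a retinal confidence interval narrow enough to exclude meaningful depletion.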